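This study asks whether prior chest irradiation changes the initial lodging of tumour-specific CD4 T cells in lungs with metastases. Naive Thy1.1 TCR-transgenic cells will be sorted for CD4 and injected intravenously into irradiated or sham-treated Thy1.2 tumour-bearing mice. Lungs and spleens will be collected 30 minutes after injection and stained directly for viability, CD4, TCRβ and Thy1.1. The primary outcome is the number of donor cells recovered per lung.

**Choice of gate.** Donors will be identified with a conventional CD4 and Thy1.1 gate. That definition can fail after activated cells have spent days in antigen-bearing tumours, because a substantial CD4-negative, granzyme-rich population may develop. Here, resting cells sorted for CD4 are recovered after 30 minutes, which leaves no time for such a population to differentiate or grow out. No additional subset analysis is needed.

**Procedure.**

1. We will record the viability, purity and injected number of each cell preparation. Every preparation will supply both treatment groups, so that batch differences cannot masquerade as an irradiation effect.
2. Injections will be staggered to keep the collection interval constant. All lungs will undergo the same dissociation, and a known fraction of each suspension will be stained and mixed with counting beads.
3. An analyst unaware of treatment will gate live singlets, CD4-positive TCRβ-positive cells, and finally Thy1.1-positive cells. Tumour-bearing mice given no cells will establish background for each treatment.
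4. Donors per organ will be calculated as donor events divided by bead events, multiplied by beads added, and divided by the fraction of the organ stained. Recovery will also be expressed as a percentage of the injected dose.
5. Lung counts will be compared on a logarithmic scale, with the mouse as the experimental unit and cell preparation as a blocking factor. We will report the ratio between groups and its 95% confidence interval. Spleen counts will be a secondary outcome.

**Interpretation.** The counts will include cells held within lung blood vessels. Conclusions will therefore concern early lodging and will not extend to tumour infiltration or later effector function.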